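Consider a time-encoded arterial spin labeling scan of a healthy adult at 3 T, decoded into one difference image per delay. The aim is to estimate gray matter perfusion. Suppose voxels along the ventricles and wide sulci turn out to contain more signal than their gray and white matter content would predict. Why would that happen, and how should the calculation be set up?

Signals add by volume, so with fractions p and compartment signals m for gray matter, white matter and cerebrospinal fluid:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

Omitting the last term pushes fluid-space signal into tissue. Restoring it shifts smoothed estimates roughly 10% in cortex and 30% in choroid plexus. Labeled water reaches the fluid and likely contributes, especially at the plexus. Crossing arteries probably contribute too, while displaced tissue signal remains an untested explanation. Since mCSF peaks too early to measure exchange, solve by least squares over 5 × 5 in-plane voxels at every delay and quantify only mGM.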